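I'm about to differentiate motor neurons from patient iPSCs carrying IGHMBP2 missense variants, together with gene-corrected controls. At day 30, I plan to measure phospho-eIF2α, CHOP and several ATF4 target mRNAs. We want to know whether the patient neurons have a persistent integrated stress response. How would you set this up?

Add an ATF4 translation reporter before accepting any negative. Your markers overlook a modest reporter increase in IGHMBP2-null K562 cells, although this is not established for neurons or patient variants.

Express mApple behind ATF4's upstream open reading frames, with separately promoted EGFP, and confirm thapsigargin inducibility. Measure both colors by flow, since declining EGFP can inflate mApple/EGFP. Treat both genotypes with vehicle or the inhibitor ISRIB, starting at 500 nM for 24 hours, and include IGHMBP2 re-expression. If patient mApple is higher and both interventions significantly narrow the ratio gap, report consistency with a mild response.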